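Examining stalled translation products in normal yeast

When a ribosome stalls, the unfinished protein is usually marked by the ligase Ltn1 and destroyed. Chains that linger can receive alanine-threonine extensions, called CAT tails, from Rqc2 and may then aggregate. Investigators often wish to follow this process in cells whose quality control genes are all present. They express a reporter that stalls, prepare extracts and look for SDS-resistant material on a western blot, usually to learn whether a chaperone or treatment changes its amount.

Most people begin by removing the lysines from GFP and appending twelve rare arginine codons. This denies Ltn1 its usual targets and permits tailing, but it under-reports aggregation. Lysine-free GFP accumulates poorly, and its aggregates may emerge only with proteasome inhibition and immunoprecipitation. The essential requirement is a carrier that remains abundant after losing its lysines. The Protein A ZZ domain meets it and forms conspicuous aggregates when stalled on a cleaved mRNA.

To construct the reporter, encode HA-tagged ZZ with arginine in place of every lysine, using preferred yeast codons to prevent additional stalling. The tag and linkers must also be free of lysine. Place a self-cleaving hammerhead ribozyme and in-frame GFP downstream, without a stop codon. Unlike a conventional nonstop transcript, the cleaved message has no poly(A) to supply new lysines. Prepare a lysine-containing counterpart, and a version of each that terminates before the ribozyme.

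Validation starts with the two terminating controls, which should yield similar bands at the carrier's size. A marked deficit in the lysine-free control signals an unsuitable carrier.

Extracts are cleared at about 1,000 g for five minutes, as aggregates are lost at 16,000 g. After boiling in SDS, samples are run and the whole gel is blotted, including its stacking portion.

The lysine-containing stalled product should be mostly degraded. The lysine-free product should show little distinct monomer, a tailed smear immediately above it and a far slower aggregate smear. These are scored independently, because tails alone do not demonstrate aggregation. A sharp full-length fusion reflects uncleaved message. Confirm that both smears require RQC2, and establish aggregates in untreated cells before attempting to reduce them. Where only tails appear, proteasome inhibition with immunoprecipitation may help, at the cost of altered proteostasis.

This guidance rests on qualitative evidence. The two designs differ in both carrier and stall trigger, and GFP misfolding remains a conjecture, so any modification needs a pilot blot.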